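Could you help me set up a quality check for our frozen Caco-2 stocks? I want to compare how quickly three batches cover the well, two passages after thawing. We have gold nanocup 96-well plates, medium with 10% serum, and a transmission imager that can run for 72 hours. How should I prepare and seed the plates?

Start from the fact that your detector senses only a thin layer above its surface. Any such instrument under-reports a sample that is scarce or loosely held there. If your cells stay rounded or scattered, little of them will lie near the gold, and a good batch could look feeble.

Bare gold with serum may not give enough contact. A thin polyethyleneimine (PEI) coat can give Caco-2 better attachment and signal than bare gold, poly-L-lysine or collagen IV. Other labs' results are mixed, so compare these on one batch first.

Give each well, including blanks, 50 µL of sterile 100 µg/mL PEI for two hours at 37°C. Wash twice with sterile water, because free PEI is toxic, and record a baseline in warm medium. Then seed 20,000 cells in 100 µL, since 10,000 can leave the signal sparse.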